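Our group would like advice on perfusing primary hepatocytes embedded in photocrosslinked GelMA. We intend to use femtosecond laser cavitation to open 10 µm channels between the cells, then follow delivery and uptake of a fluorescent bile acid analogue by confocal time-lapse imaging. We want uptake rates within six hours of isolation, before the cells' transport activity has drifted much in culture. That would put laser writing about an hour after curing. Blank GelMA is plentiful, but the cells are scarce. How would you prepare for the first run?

The natural first attempt is to cure a cell-laden gel and write it on your intended schedule. That stakes scarce cells on the channels surviving in a young gel. In rat-tail collagen I at 4 mg/ml, channels of this size close with the collapsing bubbles if written just after setting, but remain open if written after 24 hours. Whether GelMA needs any such delay is not established.

If a day were harmless, I would simply wait. It would take you well beyond your six-hour window, so settle the timing with blank gels first.

1. Make several cell-free devices with the GelMA concentration, photoinitiator, light exposure and geometry intended for the hepatocytes. Keep them all hydrated under culture conditions.
2. Assign half to writing one hour after curing and half to writing at 24 hours. Cast the older set a day earlier, with a spare, so that one laser session covers both.
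3. In the day-old spare, find a dose that produces 10 µm lumens at your working depth.
4. Write identical lines in both sets, keeping dose, depth and length the same.
5. Inspect every device at the same interval after its own writing. Choose an interval that lets the bubbles clear and matches when you would measure uptake.
6. Image the lines by confocal microscopy and perfuse fluorescent beads of roughly 0.5 µm at the same pressure. Count a line as successful only if it is open throughout and beads reach the far end.

If the one-hour channels reliably stay open and carry beads, adopt that timing and book the isolation. If only the day-old channels do, pattern aged blank gels in advance and redesign the device to receive fresh hepatocytes afterwards. If neither set works, adjust the dose or formulation and repeat before using any cells.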